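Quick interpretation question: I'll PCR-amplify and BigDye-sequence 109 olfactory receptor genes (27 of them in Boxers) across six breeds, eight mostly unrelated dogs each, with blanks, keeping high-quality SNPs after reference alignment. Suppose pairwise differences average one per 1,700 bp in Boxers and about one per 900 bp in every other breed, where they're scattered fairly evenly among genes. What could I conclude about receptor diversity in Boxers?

Sequencing these amplicons gives you diploid genotypes, and pairwise diversity is the average number of differences between two chromosomes per base surveyed. Eight dogs supply up to 16 independent copies of each gene. Because the measure is per base, sequencing fewer genes makes it noisier without automatically lowering it.

My first question is whether the 27 Boxer genes could simply be a quiet subset of the 109. To explain your result, they would need to be about half as variable as the full panel in the other breeds too. But you describe differences spread fairly evenly among genes in those breeds, so these 27 should also come out near one per 900 bp. Gene choice therefore won't account for the gap, and quoting the same 27 genes for every breed will make that clear to readers.

As for scale, at roughly 1 kb per gene you have about 27 kb, so two Boxer chromosomes would differ at around 16 sites, against about 30 in another breed. That is a substantial difference averaged over many genes, although eight dogs and linkage within receptor clusters leave the exact ratio approximate.

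So you could conclude that your Boxers have roughly half the nucleotide diversity of the other five breeds at the receptor genes surveyed. That would fit a history of few founders or heavy use of popular sires, though sequence diversity alone doesn't establish the cause or imply a poorer sense of smell.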